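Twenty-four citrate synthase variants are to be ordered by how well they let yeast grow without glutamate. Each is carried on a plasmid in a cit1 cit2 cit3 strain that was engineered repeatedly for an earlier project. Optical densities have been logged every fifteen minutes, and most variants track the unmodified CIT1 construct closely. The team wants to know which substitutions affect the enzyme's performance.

Suppose activity a supports growth at rate ka until the host reaches its own limit, C. Then, approximately, µ = min(ka, C).

All variants with activity above C/k grow at C. If earlier engineering damaged the strain, C falls, and that threshold falls with it. A badly impaired variant can then match CIT1, and its substitution is wrongly called harmless.

Comparisons within the host cannot show that C is abnormally low, but the wild-type parent can. Grow it alongside the CIT1 and empty-vector strains in the same medium, fit exponential slopes of ln(OD) against time, and calculate R = µ(CIT1 rescue)/µ(parent).

If R is far below one while variants coincide, make just the required deletions with Cas9 in a healthy parent. Measure R again, then rerun all twenty-four. Allow for some shortfall from plasmid burden and expression, as no cutoff is established. The model is only approximate, so if R is high and rates still coincide, assay extracts to see whether the activities really are equal.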